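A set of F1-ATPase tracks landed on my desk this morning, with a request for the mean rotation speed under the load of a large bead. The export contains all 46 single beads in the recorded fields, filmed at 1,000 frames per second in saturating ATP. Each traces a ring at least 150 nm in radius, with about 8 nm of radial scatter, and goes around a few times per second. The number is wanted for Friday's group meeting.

Noise in an x-y track has no preferred sense of rotation, whereas a motor does. That is why forward minus reverse power in the spectrum of x + iy can find and time rotors that look like blobs. I would need it if I were picking a few rings from a crowd of indistinct tracks, since the rings might be a slow minority and angle tracking would lose turns in the rest.

Here, though, the 46 rings are every single bead in the fields. Nobody has been choosing by appearance. The smallest radius is also nearly twenty times the scatter, so noise will not carry points across the center, and I have hundreds of frames per turn. Ordinary angle tracking is right for these data.

I'll fit each orbit's center (x0, y0), calculate atan2(y − y0, x − x0), and unwrap the angle. Its slope against time during steady rotation, divided by 2π, gives revolutions per second. On Friday I'll present the mean and spread across beads, stating the bead size and how I handled pauses.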